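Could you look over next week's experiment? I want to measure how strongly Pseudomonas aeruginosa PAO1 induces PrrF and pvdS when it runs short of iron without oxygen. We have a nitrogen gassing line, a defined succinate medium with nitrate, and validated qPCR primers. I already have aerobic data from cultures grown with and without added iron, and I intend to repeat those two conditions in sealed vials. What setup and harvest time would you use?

Change how you impose starvation: keep the iron and add calprotectin, a protein that binds Fe(II). Leaving iron out nearly arrests nitrate-respiring cells with little induction of either transcript, whereas calprotectin allows growth and can raise both by tens of times or more. The unproven explanation is that cells need some obtainable iron to respond, so harsher depletion is unlikely to help.

1. Give both arms 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Add 1 mM calcium so that calprotectin binds tightly.
2. Exchange the protein into 20 mM Tris, 100 mM NaCl, pH 8.0. Heterodimer molarity equals A280/18,450 with a 1 cm path.
3. Dispense medium into acid-washed glass vials, stopper them, and purge the oxygen. Plastic may let oxygen in.
4. Add 10 µM calprotectin to one arm and an equal volume of buffer to the other.
5. Inoculate at OD600 0.05 from a metal-replete preculture, and harvest after about 8 hours at 37°C.
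6. On the first run with your strain and medium, try 0, 10, and 20 µM. Keep the lowest dose that raises PrrF while viable counts still climb.
7. Require continued growth together with induced PrrF, feoB, and phuR. Verify anaerobiosis through higher nirS or hemN than in aerobic cultures.

Poor growth and low cellular iron cannot substitute for those checks. Your aerobic markers may also mislead, because pvdA can stay flat, pyoverdine can be undetectable, and an antR reporter can rise. Follow znuA and mntH2 too, since calprotectin also withholds zinc, manganese, and nickel.

The evidence rests mainly on one strain and medium, does not cover small-molecule chelators, and is mixed across labs. Include a vial without added iron in your pilot to see whether the difference holds for you.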